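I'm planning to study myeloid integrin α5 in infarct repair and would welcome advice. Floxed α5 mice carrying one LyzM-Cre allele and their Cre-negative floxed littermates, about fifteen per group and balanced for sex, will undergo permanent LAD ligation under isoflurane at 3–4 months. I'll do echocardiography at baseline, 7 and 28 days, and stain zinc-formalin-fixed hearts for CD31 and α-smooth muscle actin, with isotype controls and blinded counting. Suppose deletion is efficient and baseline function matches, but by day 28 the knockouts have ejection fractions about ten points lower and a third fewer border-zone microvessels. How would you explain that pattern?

LyzM-Cre deletes mainly in macrophages, monocytes and neutrophils, which flood the infarct and encounter a fibronectin-rich matrix. Integrin α5β1 is a major fibronectin receptor, so its loss could readily alter their reparative behaviour. Matching baseline function points to a defect in the response to injury.

Only the knockouts carry Cre, so could the driver itself be responsible? The insertion disrupts one Lyz2 copy, but the other remains, and heterozygotes have broadly normal myeloid function. The familiar Cre cardiotoxicity involves strong expression in cardiomyocytes, which this driver doesn't target. One allele is very unlikely to cost ten ejection fraction points and a third of the microvessels. Littermate controls, balanced sexes and blinded counting further support a real effect of the deletion.

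The best explanation is that myeloid α5 supports infarct angiogenesis and limits adverse remodelling. Most plausibly, macrophages lacking it sense fibronectin poorly and supply fewer angiogenic signals, such as VEGF-A, leaving a less vascular border zone and a weaker ventricle by day 28.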